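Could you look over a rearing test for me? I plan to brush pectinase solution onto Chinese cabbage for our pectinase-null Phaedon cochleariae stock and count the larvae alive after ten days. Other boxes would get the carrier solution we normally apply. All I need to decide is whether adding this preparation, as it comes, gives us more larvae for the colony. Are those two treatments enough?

Yes, they are. Extra controls become necessary when you want to attribute a rescue to catalysis, because boiled pectinase and unrelated protein also improve survival somewhat in these larvae. You are asking whether the whole preparation helps, and a surviving larva is equally useful to the colony however it was saved. Enzyme versus carrier measures exactly that.

Choose the smallest survival gain that would repay the cost and labor, and use it to set the number of boxes, allowing for your usual variation between them. Spread hatchlings from each clutch across boxes at equal density, then assign the boxes to treatments at random. Use the dose you would use in routine rearing, and keep the leaf supply, liquid volume, wetting agent and changing schedule alike.

On day ten, calculate the proportion alive in each box. Estimate the difference between treatments and its confidence interval, with boxes as the replicates. If the gain is convincing and large enough to repay the effort, add the preparation to your rearing routine.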